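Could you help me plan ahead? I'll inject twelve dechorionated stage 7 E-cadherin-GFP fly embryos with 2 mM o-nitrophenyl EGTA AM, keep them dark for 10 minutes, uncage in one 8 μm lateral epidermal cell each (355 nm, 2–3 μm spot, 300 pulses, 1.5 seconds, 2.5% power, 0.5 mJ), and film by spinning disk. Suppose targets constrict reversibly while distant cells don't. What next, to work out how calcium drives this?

Let's start with what we measure. E-cadherin-GFP shows outlines, so a shrinking apex could reflect calcium-driven contraction, a laser wound or the normal area pulses of stage 7 tissue. If uncaging did nothing, we'd still see spontaneous pulses, but they would appear in distant cells too and wouldn't be timed to the flash.

Could the ultraviolet itself do it? A pulsed 355 nm laser can cut tissue, and we can't calculate the dose without knowing where that 0.5 mJ was measured. But to explain our result, it would have to injure most targets enough to constrict them while letting them all relax again. With substantial wounding we'd expect junctional recoil, a purse string in the neighbours or extrusion. Reversible constriction with intact outlines makes that unlikely. Milder stimulation would show up in the flashed, cage-free embryos we can run beside our drug controls, where I'd expect little response.

So we take calcium-triggered contraction as our working reading and ask whether it runs through myosin II. First we uncage while imaging Sqh-mCherry with E-cadherin-GFP, looking for medial or junctional myosin rising before or during area loss. In separate GCaMP embryos we time the calcium transient. Then we co-inject the cage with the Rho kinase inhibitor Y-27632, at roughly 10 mM in the needle, and compare with cage plus vehicle. I'd expect calcium still to rise but constriction to be largely lost. Since Rho kinase also maintains baseline myosin activity, that would show a requirement without proving that calcium activates it. To separate those possibilities, we watch a Rho activity sensor after uncaging and perturb calmodulin or myosin light chain kinase as the alternative route.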